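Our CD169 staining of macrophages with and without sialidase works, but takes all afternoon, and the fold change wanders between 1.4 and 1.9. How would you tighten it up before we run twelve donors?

I'd first make sure digestion is complete, since partial desialylation could explain the wandering. Run one enzyme titration at 30 and 60 minutes at 37°C, and choose the shortest condition comfortably on the plateau for loss of MAL-II binding. Then fix the cell number, volume, enzyme lot, antibody clone and harvest day.

For speed, use a 96-well V-bottom plate with about 100,000 cells per well. Split each harvest into triplicate mock and treated wells, digest, wash cold, Fc block for 10 minutes, and stain for 30 with one mix of saturating antibody and viability dye.

The cells' own sialic acids can mask CD169 from clone 7-239, so with that clone your fold change probably reflects accessibility. Add separate 7D2 wells to estimate abundance, first checking that sialidase barely shifts it on your macrophages.

Calculate ratios from background-subtracted medians, checking whether a dim mock signal is driving the scatter. Run three or four donors per batch alongside a frozen reference, and analyse paired log values. If your range came from different donors, it may already be tight enough.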